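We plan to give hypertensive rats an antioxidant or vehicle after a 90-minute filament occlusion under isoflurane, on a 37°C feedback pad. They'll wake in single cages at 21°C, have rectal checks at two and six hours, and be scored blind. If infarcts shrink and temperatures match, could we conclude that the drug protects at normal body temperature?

Not yet. Your control of a variable stops well before your measurement of it resumes. A system whose own regulation is still weak can drift toward its surroundings and return within such a gap. Here the drift would be downward, probably because anesthesia leaves heat conservation impaired, and you could mistake protection in a cooled brain for protection in a warm one.

Even vehicle-treated rats can fall to about 34.5°C some 45 minutes after waking at 21°C, although isoflurane clears quickly. Stroke rats likely dip too, and you can't count on fever, since spontaneously hypertensive rats can average only 37–38°C after occlusion even when warmed. Put each cage half over a 37°C mat for six hours, and log core temperature every five minutes for 24 hours, extending warming if needed. Make your claim only if the benefit persists with both groups measurably normothermic.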